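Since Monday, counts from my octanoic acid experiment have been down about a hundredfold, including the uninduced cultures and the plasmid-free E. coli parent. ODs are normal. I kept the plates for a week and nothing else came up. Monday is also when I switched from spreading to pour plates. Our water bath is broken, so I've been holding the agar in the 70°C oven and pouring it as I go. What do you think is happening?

Your agar is almost certainly hot enough to kill the cells. Pour plates need agar at about 45°C, and E. coli dies within seconds near 70°C. The agar cools quickly in the dish, which is why a few survive. This fits the Monday start, the normal ODs and the drop in your controls, and a week without new colonies argues against slow recovery.

The simplest fix is to go back to spreading 100 µL on set plates, which also keeps your results comparable with the earlier ones. If you switched to save time or plates, spot 10 µL drops of each dilution in triplicate on well-dried agar instead.

If you need pour plates, equilibrate small bottles of molten agar in an incubator at 45 to 47°C, or stand them in an insulated box of water kept at that temperature with hot top-ups. Put a thermometer in a matching bottle of water that started equally hot, because cooling takes longer than you'd expect, especially in air. Pour about 15 mL per dish and swirl immediately. Even properly tempered agar can reduce recovery of acid-stressed cells, so spreading remains the better choice here.

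To confirm the cause, take one dilution series of the untreated parent and plate it three ways: spread, poured straight from the oven, and poured at 45°C. Correct for the volume plated, since changing from 0.1 mL to 1 mL makes a tenfold calculation error easy. Only the oven-poured plates should be low. If both sets of pour plates are low, try freshly made agar, as prolonged heating can degrade the medium. If all three are low, check the diluent and medium batch.

Repeat everything counted since Monday rather than applying a correction factor. Heat killing varies from plate to plate, and cells exposed to octanoic acid may be more sensitive, so even the ratios between treatments are unreliable. Your OD data are still usable.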